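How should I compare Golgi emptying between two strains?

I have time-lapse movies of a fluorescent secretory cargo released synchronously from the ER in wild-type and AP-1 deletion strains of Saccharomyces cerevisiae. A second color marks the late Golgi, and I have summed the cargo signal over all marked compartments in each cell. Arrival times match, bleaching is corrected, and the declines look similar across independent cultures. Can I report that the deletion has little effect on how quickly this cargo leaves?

Best answer: Most people would first fit each decline and compare the time constants, and that is the right approach here.

The comparison can mislead in mammalian cells, where losing AP-1 or BIG1/2 allows apparently unsorted cargo to escape in tubules drawn along microtubules. There, one repeats the measurement in nocodazole to uncover a hidden defect. You are working in budding yeast, however, where secretory carriers travel on actin cables and Golgi export does not depend on microtubules. That bypass does not apply, and a nocodazole arm would add nothing useful to your question.

Starting at each cell's peak, fit F(t) = A·exp(−t/τ) + C and inspect the residuals. Summarize τ within each culture, then calculate τ(deletion)/τ(wild type) with a confidence interval, treating independent cultures as the replicates. Compare the plateaus too, in case one strain retains more cargo.

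If the interval is narrow and close to one, and the plateaus agree, report that deleting AP-1 has little effect on this cargo's rate of Golgi exit.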